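**DKK4 marks mouse hair placodes but is essentially undetectable in situ in uncultured human fetal skin**

When staining human fetal hair placodes, DKK4 seems an obvious marker, since mouse placodes stain abundantly by RNAscope. Uncultured human epidermis and placodes give essentially no signal. Single-nucleus sequencing agrees: the placode cluster expresses EDAR, SHH and FGF20 strongly, yet shows no DKK4. Why it is undetectable while other WNT targets are expressed is unknown.

This holds in week 14 torso skin, and week 16 fingerprint ridges are also blank. Expect the same at other fetal ages, though it is less certain in week 10–12 face and scalp. It isn't established in adult skin or organoids. Trace or transient expression remains possible.

Two positive results can mislead you. Endpoint RT-PCR detects DKK4 even in uncultured skin, so a band does not predict staining. Week 12 scalp explants stain weakly after 20 hours of culture without added WNT, and WNT3A plus RSPO2 induces much stronger signal. Culture itself is the likely cause of the weak signal, but that isn't proven.

Plan for a blank result and make it interpretable.

1. Identify placodes with EDAR, FGF20 or SHH, which all mark human placodes by RNAscope. Don't assume that other mouse markers transfer. Unlike mouse placodes, human placodes show increased EDA, reduced KRT14 and no KRT17 enrichment, and SOX2 misses the earliest human dermal condensates.
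2. Check native expression at your stage and site by co-staining uncultured skin for DKK4 and EDAR, with a negative control probe. Fix the tissue promptly as a precaution, although DKK4 loss during storage isn't established.
3. Validate the probe on stimulated pieces of the same specimen. Culture on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2 works for this in week 12 scalp. Include a vehicle control.
4. Show E17 mouse back skin, uncultured human skin and both explant conditions together, using species-matched probes. Judge native human expression only from the uncultured tissue.

If stimulated explants stain while EDAR-positive uncultured placodes stay blank, stop troubleshooting the probe and report DKK4 as below in situ detection at that stage and site.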